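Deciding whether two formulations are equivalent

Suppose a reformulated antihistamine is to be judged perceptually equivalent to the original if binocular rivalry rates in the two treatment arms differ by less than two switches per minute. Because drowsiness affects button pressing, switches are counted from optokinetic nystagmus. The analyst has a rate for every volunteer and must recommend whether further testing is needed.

Raw rates may pass this test too easily. Constant false detections combined with proportional misses raise low rates and lower high ones, narrowing differences even when correlation with reports is high.

Show both arms physical reversals at several known rates, and regress detected on actual rate. Subtract the intercept from each rivalry rate and divide by the slope, using separate lines if the arms differ. Bootstrap volunteers through both stages, then compare the corrected difference's interval with the margin. Because compression is only sparsely documented, validate the line on volunteers excluded from fitting.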